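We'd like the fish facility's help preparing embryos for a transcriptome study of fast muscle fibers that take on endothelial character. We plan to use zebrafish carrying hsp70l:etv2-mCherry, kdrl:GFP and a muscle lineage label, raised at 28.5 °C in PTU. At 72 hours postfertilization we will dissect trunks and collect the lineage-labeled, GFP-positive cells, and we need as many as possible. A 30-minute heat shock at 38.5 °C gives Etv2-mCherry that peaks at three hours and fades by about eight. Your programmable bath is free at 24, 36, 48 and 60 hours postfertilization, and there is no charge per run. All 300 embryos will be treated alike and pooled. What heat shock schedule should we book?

Your pulse of Etv2 lasts about eight hours, so a shock at 24 hours leaves roughly forty hours without it before dissection. With free runs available, it is tempting to fill that gap. Whether that helps depends on whether later pulses recruit new fibers or keep earlier responders from reverting.

At 24 hours, fast fibers are newly differentiating and should be at their most pliable among your available slots. By 48 and 60 hours, they have extensive contractile machinery and a more settled muscle program. They may still make plenty of mCherry, but I would expect few new conversions. The 36-hour slot is the closest call, although it probably falls when responsiveness is already declining steeply.

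Reversion would be the better argument for repeating. However, Etv2 normally acts briefly, switching on factors such as Fli1 and Erg that maintain endothelial expression after it disappears. Fading mCherry therefore need not mean a fading response. GFP is also stable enough to help carry early responders through to your sort.

Extra pulses could even lower the yield. Repeated heat and body-wide Etv2 risk edema, poor circulation and death of the fibers you want. Forcing an early progenitor factor back on could also hinder their maturation, and a 60-hour shock could leave direct Etv2 targets prominent in the transcriptome. With all 300 embryos pooled, you could not separate those effects afterward.

I see little reason to alter the pulse itself. A much shorter or cooler one might leave fibers below the threshold for conversion, while a hotter or longer one would add injury as the promoter approaches its maximum output. Yours already induces well, and routine PTU should not change the timing enough to favor another slot.

Book one 30-minute shock at 38.5 °C at 24 hours, then keep the embryos at 28.5 °C until collection. Confirm that they are near prim-5 beforehand, since developmental stage matters more than the clock. I am confident that 24 hours is your best slot, and moderately confident that adding the others would give you no more usable cells.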